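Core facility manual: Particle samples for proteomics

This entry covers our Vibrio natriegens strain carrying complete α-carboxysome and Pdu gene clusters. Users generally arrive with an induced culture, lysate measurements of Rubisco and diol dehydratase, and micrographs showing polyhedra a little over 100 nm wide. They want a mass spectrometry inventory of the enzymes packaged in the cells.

Divide the unlysed culture, purify one share by each compartment's own protocol, and test both products for both enzymes. An inventory from one preparation can omit an entire population, however alike the particles look.

1. Keep the protocols unaltered. The source of their selectivity is unidentified, so a compromise may not capture both types.
2. Release carboxysomes from the first share. Wash in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃), suspend in TEMB plus 10% CelLytic B and protease inhibitors, and sonicate for twelve cycles of 30 seconds on, 30 off.
3. Spin out debris at 12,000 × g for 10 minutes, then sediment particles at 47,000 × g for roughly 30 minutes. To remove contaminants, resuspend in TEMB and run a 10–50% sucrose gradient at 105,000 × g for 30 minutes. Collect the immunoblot peak, expected around 40%.
4. Equilibrate the second share with two washes in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
5. Release Pdu particles in two parts of that buffer to three of B-PER II. Allow 25 mL per 400 mL culture, including 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Rock gently for 50 minutes at room temperature.
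6. Remove debris as before and concentrate at 20,000 × g for 20 minutes. Rinse with buffer-detergent mixture and take up in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Three one-minute spins at 12,000 × g clear residual debris.
7. Run both activity assays, both shell blots and electron microscopy on each sample. Shell proteins can mix, so blots alone cannot show that both populations were recovered. Trace missing enzymes through lysate and waste fractions.
8. Take single-operon strains along both routes to measure selectivity and carry-over, which are unverified in this host.
9. Image both cargoes in whole cells using two colours, since doubly loaded particles might escape recovery. Submit the two preparations separately.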